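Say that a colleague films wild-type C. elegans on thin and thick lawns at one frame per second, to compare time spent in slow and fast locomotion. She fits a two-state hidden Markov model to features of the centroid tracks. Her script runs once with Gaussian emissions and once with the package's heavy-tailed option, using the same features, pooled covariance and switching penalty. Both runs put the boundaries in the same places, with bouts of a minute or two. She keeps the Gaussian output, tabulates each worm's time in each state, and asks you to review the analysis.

Her analysis is sound, and she can use the table as it stands.

The choice of emission deserves a reviewer's attention with this kind of recording. Bench experience with worm centroids at one frame per second is that Gaussian emissions give states lasting only seconds. When that happens and a Student's t fit to the same tracks gives sustained bouts, the two fits describe the animal very differently. One then uses t, unless video shows that the brief states are real behaviors.

Here, the two runs agree. Her Gaussian bouts already last a minute or two, and the heavy-tailed run draws the same boundaries. She held the features, covariance and penalty the same, so the agreement speaks directly to the choice of emission. Neither fit fragments, which means that Gaussians suffice for these tracks. Changing the distribution would give her the same labels and the same time in each state.

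She should state her model settings in the methods and go on to compare the thin and thick lawns with the Gaussian segmentation.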